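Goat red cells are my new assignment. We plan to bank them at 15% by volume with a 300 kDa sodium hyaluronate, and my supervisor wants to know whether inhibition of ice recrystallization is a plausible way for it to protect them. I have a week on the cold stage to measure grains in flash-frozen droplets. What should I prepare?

A quick run of polymer against buffer could have me writing "no inhibition" about a mixture I never tested. Hyaluronate near 136 kDa looks inactive that way, yet with 8% sheep red cells it yields grains some 40% smaller, and the cells alone do nothing obvious. My species, chain length and density all differ, so I have to measure our own case.

The essential tubes are 15% goat cells with and without our working dose of polymer. Beside them go buffer and polymer alone, with three independent replicates of everything. Such crowded droplets could mask a difference, so a known inhibitor must work both with and without cells before I trust a null result.

For each sample, I'll let 6 μL fall about 1.5 m onto a slide at −78 °C, hold it at −8 °C for 20 minutes, and take the mean of the ten largest grains per field.

Equal inhibition in both pairs lets me continue without cells, and none in either sends me to other mechanisms. If it shows mainly with cells, I'll call the mechanism plausible and keep using them.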